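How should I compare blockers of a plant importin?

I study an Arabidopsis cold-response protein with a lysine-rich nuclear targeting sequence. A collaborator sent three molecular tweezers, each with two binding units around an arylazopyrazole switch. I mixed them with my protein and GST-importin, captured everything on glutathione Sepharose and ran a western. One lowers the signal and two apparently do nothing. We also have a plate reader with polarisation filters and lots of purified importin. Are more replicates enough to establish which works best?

Best answer: Take the comparison off the beads, and measure how far each compound weakens importin binding to a fluorescent peptide in solution. This family of tweezers can stick to glutathione Sepharose. Your two negatives could be good inhibitors that were soaked up or that anchored your protein to the resin, and replicates would repeat the error.

Buy your targeting sequence with a Cy5 label and dilute it to around 50 nM in PBS. Use the reader to measure anisotropy over an importin series reaching saturation. This supplies the baseline KD.

For the other curves, let the peptide sit with tweezer before it meets any importin. Resist the shortcut of adding tweezer to finished complex, as tight complexes may resist displacement. Use one concentration at which all three dissolve, such as 20 µM, and run separate sets after 520 nm (E) and 365 nm (Z) illumination. Spike the importin stock with peptide and tweezer at their assay concentrations. Time everything alike and check that readings are stable.

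For each curve, fit r = r0 + (rmax − r0) × B, where the bound fraction B = [S − √(S² − 4Fx)]/(2F) and S = F + x + KD. Total peptide is F, total importin is x, and the free and fully bound anisotropies are r0 and rmax.

Your score is KD with tweezer over baseline KD, which is not an IC50. An effective blocker might shift it tenfold or more. Keep the highest reproducible scorer and discard solvent-like ones. Extend unfinished curves, and call unresolved confidence intervals a draw.

Tweezers can quench the label or aggregate, so save total intensities, test free dye and check for particles.

This approach has had little testing across proteins and says nothing about living plants. A full-length pull-down is worthwhile confirmation if, without GST-importin, the compound leaves washed beads colourless and retains no extra prey.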